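Dear student,

A chemist measuring weak binding by magnetic resonance naturally assumes that any proton on a molecule will report the same affinity. Yet switching protons can change which molecule seems to bind best. Nobody knows why, and following just one conceals the conflict.

Likewise, a modeller can rerun one protein until one force field, the set of rules driving the simulation, looks clearly superior. Another protein may favour its rival. Each researcher has measured precision while leaving a large source of variation untouched. Now to your project.

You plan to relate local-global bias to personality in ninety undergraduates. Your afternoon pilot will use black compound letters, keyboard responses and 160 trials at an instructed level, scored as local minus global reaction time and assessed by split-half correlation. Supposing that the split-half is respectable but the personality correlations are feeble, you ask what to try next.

That afternoon is your one proton or protein, though what you must vary is the occasion. Good internal agreement could persuade you that the score is sound and personality irrelevant, when much of the score won't last a week.

Instructed-letter bias retests at about 0.3-0.4, probably because passing states affect both halves, and more trials won't rescue it. Undirected matching can look worse by split-half yet retest near 0.7, even as a reaction-time difference, though that last finding is tentative.

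So try matching, treating it as a different measure. Interleave 32 free-choice trials, scored by preference, with 32 having one correct match, scored as median correct local minus global time. Don't treat a poor split-half from so few trials as a ceiling, even corrected. Run two sessions a week apart and choose by retest.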